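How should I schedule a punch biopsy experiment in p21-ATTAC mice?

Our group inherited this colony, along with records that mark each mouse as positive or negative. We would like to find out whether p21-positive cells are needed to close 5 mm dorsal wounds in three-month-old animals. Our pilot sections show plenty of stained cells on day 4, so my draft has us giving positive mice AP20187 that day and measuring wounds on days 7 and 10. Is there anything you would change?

Use homozygotes, give 2 mg/kg AP20187 shortly before the biopsy, and make days 1–3 your primary comparison.

Your positive mice may carry just one copy. A single dose that delays closure in homozygotes can leave heterozygotes unaffected, probably because they make too little caspase. Day 4 is also likely to be too late. Skin holds p21 mRNA ready and translates it at the wound edge within about 1.5–3 hours. The cells remain plentiful later, but their main contribution comes early.

1. Retype the breeders, since a positive band cannot count copies. Run genomic qPCR and calculate ΔCt as transgene Ct minus reference gene Ct. Subtract a known heterozygote's ΔCt to get ΔΔCt. Homozygotes give a 2^(−ΔΔCt) near two.

2. Breed homozygotes for both drug and vehicle. Expect a quarter from two heterozygotes, half from a homozygote and a heterozygote, all from two homozygotes, and none from a wild-type cross. Divide the number you need by that fraction.

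3. Dose at wounding, and include drug-treated wild types to reveal effects of the drug itself. Test timing with a separate cohort dosed on day 3.

4. Photograph daily and divide each area by its day 0 value. Also measure epidermal tongue length in early sections.

5. Stain for p21 protein at about 24 hours, as the mRNA is present even in intact skin. Score dermis and epidermis separately, because keratinocytes may survive, and credit effects only to depleted populations.

6. Confirm independently with the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

Labs have had mixed results, and the copy number advice rests on limited evidence from one line, so check it against your own depletion counts. Heterozygotes might respond to higher or repeated doses, and the timing may differ in aged skin or chronic wounds.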